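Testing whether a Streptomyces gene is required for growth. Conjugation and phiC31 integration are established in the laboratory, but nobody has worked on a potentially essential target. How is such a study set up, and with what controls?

The standard approach is to show that the native gene can be deleted only when a second copy is present, then confirm by depletion. Failure to obtain a mutant is weak evidence by itself.

Build a nonreplicating, conjugative construct with about 2 kb of homology on each side of a marked deletion, or use a PCR-targeted cosmid. Isolate and verify two or three independent single crossovers. Into each, integrate either the gene with its native promoter at the phiC31 site or the empty vector. Plan the markers first, since the deletion, its backbone and the integrating vector must be distinguishable, and pSET152 already uses apramycin resistance.

Take both sets through one or two rounds of sporulation without selection for the backbone, then screen 100 to 200 colonies each for its loss, extending the screen until you have dozens of resolved clones. A gusA backbone makes this much quicker. Recovering deletions readily with the second copy, but only wild type with empty vector, is consistent with essentiality. A viable mutant that is hard to isolate can give the same result, so the call depends on depleting or removing that copy in the deleted strain. Run a known dispensable gene as a procedural control, and keep plates for two weeks to catch slow growers. Purify through single spores, because mycelium can carry mixed chromosomes, and confirm both junctions with primers outside the arms. Sequencing a final clone will reveal duplications.

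Two things commonly mislead. A deletion may be polar, so complement with the target gene alone and use an in-frame deletion within operons. Also, a viable mutant that cannot sporulate disappears from spore preparations, so plate fragmented mycelium too, and try a second medium.

For depletion, make the only copy inducible, using tcp830 or a theophylline riboswitch, and isolate the deletion with inducer present. Compare growth of washed spores with and without inducer, including the parent and the native-promoter complement under both conditions. Inducer-dependent growth is strong evidence, whereas growth without inducer may reflect either leakiness or a dispensable gene. CRISPRi is a quicker alternative for a first look, using two or three guides and a nontargeting control, although it also silences downstream genes.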